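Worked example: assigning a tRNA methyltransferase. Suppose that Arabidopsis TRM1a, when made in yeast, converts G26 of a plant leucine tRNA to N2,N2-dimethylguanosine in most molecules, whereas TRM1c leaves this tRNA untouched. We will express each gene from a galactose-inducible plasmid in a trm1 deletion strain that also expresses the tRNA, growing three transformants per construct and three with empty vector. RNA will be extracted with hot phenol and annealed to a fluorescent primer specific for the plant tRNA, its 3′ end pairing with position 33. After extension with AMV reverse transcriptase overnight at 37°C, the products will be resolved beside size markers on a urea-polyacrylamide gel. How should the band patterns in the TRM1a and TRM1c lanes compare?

Reverse transcriptase extends the primer toward the tRNA's 5′ end, and it needs to pair each incoming nucleotide with the template. The two methyl groups of N2,N2-dimethylguanosine prevent normal pairing with C, so the enzyme stalls one nucleotide before it. A primer ending opposite position 33 is therefore extended across positions 32 to 27, gaining six nucleotides. An unmodified G26 is simply copied.

Could yeast's own modifications confuse the comparison? They would have to create a stop at the same place or differ between constructs. The deletion removes yeast's only G26 dimethyltransferase, and all the strains share the remaining enzymes. Methylation of G37 under the primer, for example, could weaken priming in every lane, but would not create a stop specific to TRM1a.

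**All three TRM1a lanes should show a strong band at primer length plus six nucleotides**, with only weak longer products from unmodified molecules and occasional read-through. **The TRM1c lanes should lack this strong band and resemble the empty-vector lanes.** Their extension products will run higher on the gel, reaching the 5′ end at roughly primer plus 32 nucleotides or ending at intervening host modifications or structural pauses. Unused primer will appear at the bottom of every lane.

This pattern assigns G26 dimethylation activity to TRM1a, while showing no detectable activity for TRM1c on this tRNA in yeast.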